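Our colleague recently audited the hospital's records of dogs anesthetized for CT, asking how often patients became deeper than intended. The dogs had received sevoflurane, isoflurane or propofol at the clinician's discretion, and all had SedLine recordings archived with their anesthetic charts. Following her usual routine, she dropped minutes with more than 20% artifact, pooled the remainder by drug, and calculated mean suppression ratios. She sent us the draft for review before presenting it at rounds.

The main revision is to restore the dropped minutes and look at them. SedLine can label a still dog's heavily suppressed EEG as artifact, so her filter may have erased the very episodes she set out to count.

Counting flags as deep episodes would fail too, because a profoundly suppressed dog can show little artifact. Average artifact at the deepest plane may be well above awake values under sevoflurane and below them under isoflurane or propofol. Nobody knows why, and the evidence is too limited to attribute this to the drugs themselves. Uneven flagging could nevertheless distort her ranking.

We recommended this sequence.

First, she should note from each chart when movement was likely and, separately, when suppression was likely. Wakefulness usually brings moderate artifact, continuous anesthetic EEG brings almost none, and heavy suppression can go either way.

Second, she should export the waveform, suppression ratio, muscle activity and artifact on one clock. A few records per drug can serve as pilots, showing where heavy suppression begins and whether it attracts flags in these patients.

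Third, she should summarize each patient in each anesthetic phase before averaging, since pooling conceals wide scatter.

Fourth, she should graph each patient's artifact against suppression and muscle activity, without using one to estimate another.

Fifth, she should classify the flagged passages by eye. An almost flat line with little muscle activity and sound impedance is probably suppression, and calls for a look at the charted dose and blood pressure. Strong muscle activity points to motion, while bad impedance points to an electrode.

Sixth, she should remove only passages with evidence of contamination, tabulate losses by drug and phase, and present the audit both with and without removal.

Finally, she can test the monitor's ratio against her own, calculated from the waveform as 100 × suppressed time / total time. Flags that fade as continuous activity resumes, with no electrode adjustment, further support suppression.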